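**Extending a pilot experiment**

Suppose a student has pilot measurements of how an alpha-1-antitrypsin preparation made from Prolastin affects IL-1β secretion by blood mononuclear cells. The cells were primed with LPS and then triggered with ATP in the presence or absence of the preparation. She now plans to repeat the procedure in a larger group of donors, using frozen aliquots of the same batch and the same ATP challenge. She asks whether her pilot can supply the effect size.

It can. Borrowed estimates become unsafe when the preparation or stimulus changes: suppression of LPS-induced IL-1β by cell filtrates tracks the protein's free Cys232 thiol, whereas ATP-triggered assays favor the oxidized form. This student keeps both her batch and her ATP challenge, so the usual calculation applies. She should take the mean, d, and standard deviation, s, of the within-donor differences and recruit about 7.85(s/d)² + 2 donors for 80% power at two-sided 5% significance, adding a margin for the pilot's imprecision.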